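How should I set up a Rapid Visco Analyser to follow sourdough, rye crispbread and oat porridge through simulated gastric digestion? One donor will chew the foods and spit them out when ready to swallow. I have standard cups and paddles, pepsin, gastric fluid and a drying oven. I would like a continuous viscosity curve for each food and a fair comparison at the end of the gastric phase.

The most important preparation is to add baffles to the cup. A chewed bolus holds together, and in a smooth cup the paddle can drag it around unmixed, delaying breakdown and giving unrepresentative readings. Trimming the paddle probably makes that worse, because the lump needs something stationary to break against.

1. Keep the standard paddle and attach three plastic strips, 1 × 1 × 50 mm, upright on the inner wall at 120° intervals. Minimum clearance drops from 1.9 mm to about 1 mm. Check for free rotation and an attachment that withstands warm acid.
2. Throw away the donor's first three boluses while chewing and salivation settle.
3. Determine each food's bolus dry matter. For about 25 ml at 12.5% solids, weigh out 3.1 g divided by the dry matter fraction. A fraction of 0.40 would call for about 7.8 g.
4. Bring the bolus to 25% solids with water. Dilute 1:1 with gastric fluid, including pepsin and enough acid to reach pH 3.
5. Run at 37 °C and 120 rpm for 120 minutes, recording every second from the outset.
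6. Use a pilot to look for a lump riding on the paddle, which a quiet trace cannot rule out. Adjust speed or baffles if needed, then fix both and run randomised triplicates.
7. Neutralise each digest with bicarbonate and wet-sieve it that day, on meshes from about 3 mm to 0.25 mm, to verify breakdown.

Expect the baseline to fall for roughly five minutes and perhaps rise later with hydration. Compare its final values. Keep the spikes too, since they probably mark fragments above about 2 mm catching at a baffle. When they stop suggests relative disintegration speed, though they cannot size or count pieces.

These settings have had limited testing, and hard particles could jam the gap. The altered geometry makes viscosities comparative, and neither readout alone predicts glucose release.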